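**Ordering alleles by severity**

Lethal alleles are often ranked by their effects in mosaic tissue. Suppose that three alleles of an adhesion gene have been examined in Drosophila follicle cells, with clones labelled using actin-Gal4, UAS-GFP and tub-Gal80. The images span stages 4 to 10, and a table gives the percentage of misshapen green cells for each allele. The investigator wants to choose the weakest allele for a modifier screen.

A ranking is meaningful only if the cells counted are homozygous. Beginning at stage 6, GFP may appear despite Gal80, probably because actin-Gal4 becomes too strong. When a fraction f of green cells are non-mutant, an effect shrinks to about (1 − f) of its true size. A null allele photographed mostly in older chambers can thus pass for a weak one. Patch size is no guide, since late clones are also small.

1. Assign a stage to every chamber. Rank the alleles at matching stages before stage 6. This is the most important step.

2. If the defect develops later, repeat with clones marked by absence of ubiquitin-driven nuclear GFP or RFP, to which the stage limit does not apply. Tease ovarioles apart with needles, fix them, and only then pipette, using 1000 µl tips.

3. Screen for damage, which can strip nuclear markers and polarity staining from apparently healthy cells. Seek twin spots away from the naturally bright polar and stalk cells. Question patches with residual marker or dim adjoining nurse cells, and reject those with condensed DNA and diffuse nuclear signals. These signs may miss some damage, so process ovaries that cannot form clones in parallel.

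4. Measure leakage locally, because the evidence for it is limited and unquantified. Record the green fraction L at each stage in matched flies lacking FLP, keeping temperature, staining and imaging identical. Unshocked siblings are less useful because they may contain spontaneous clones.

5. From the experimental green fraction G, estimate the mutant fraction m = (G − L)/(1 − L), then f = 1 − m/G. This rough estimate assumes that every mutant is green and both groups leak equally.

6. Check the chosen allele against independently marked clones of the same stage. If its normal-looking cells vanish, mislabelling probably explained its mildness. If they remain, residual gene function becomes a reasonable explanation.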